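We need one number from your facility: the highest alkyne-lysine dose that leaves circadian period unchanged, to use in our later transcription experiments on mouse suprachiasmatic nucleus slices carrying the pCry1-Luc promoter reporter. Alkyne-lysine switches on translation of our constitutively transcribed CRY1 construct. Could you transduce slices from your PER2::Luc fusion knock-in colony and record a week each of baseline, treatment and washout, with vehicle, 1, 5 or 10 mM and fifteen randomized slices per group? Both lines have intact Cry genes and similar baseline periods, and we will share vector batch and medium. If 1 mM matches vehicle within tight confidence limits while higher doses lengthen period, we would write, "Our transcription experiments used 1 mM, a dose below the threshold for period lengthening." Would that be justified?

Our recordings would tell you how much alkyne-lysine it takes to lengthen the period of a clock running on PER2 fused to luciferase. Your sentence concerns a clock running on native PER2, so it depends on whether the threshold carries over.

The design itself should give a good estimate. Fifteen randomized slices with their own baselines and tight confidence limits can exclude a meaningful shift, while lengthening at higher doses would show that the slices can respond. Sharing vector and medium removes the obvious differences in delivery, and intact Cry genes mean that both lines add the induced CRY1 to an endogenous supply.

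The reporters differ in a more important way, though. Yours reads promoter activity through a separate luciferase and leaves the clock proteins unaltered. Ours modifies PER2, which binds CRY1 directly, with each influencing the other's stability and nuclear accumulation. If the fusion changes PER2 abundance or turnover, it could change how much extra CRY1 the clock tolerates before slowing. Similar baseline periods do not exclude this, because two clocks can run at the same speed and still respond differently to the same push.

A flat result at 1 mM could therefore mean either that the dose is too low to affect both lines or that our line buffers an amount of CRY1 that would slow yours. Lengthening at 5 and 10 mM would look the same in both cases, as would recovery on washout. I do not know that the lines differ, but a modest difference would matter most near the threshold, which is where you intend to work.

So the sentence would not be justified by our slices. The dose series should be run in your pCry1-Luc slices instead, with the same vector, medium and schedule, and with the largest acceptable period change fixed beforehand. Your reporter already gives period, and the highest tested dose that stays within that margin is the number to use.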